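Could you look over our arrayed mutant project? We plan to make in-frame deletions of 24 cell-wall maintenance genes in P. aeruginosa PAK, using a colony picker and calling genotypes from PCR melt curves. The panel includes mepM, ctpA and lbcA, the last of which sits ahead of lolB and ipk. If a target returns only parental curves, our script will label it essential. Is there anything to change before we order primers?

Change the script's rule, because it would mislabel lbcA. Cells live without that gene, but allelic exchange fails to deliver its in-frame deletion and delivers an aacC1 replacement only when the cassette faces the same way as the operon. The basis is hands-on experience with this one locus, not measured recovery rates. Automated genotyping depends on the same exchange, so it inherits the problem.

Keep unmarked deletions for ordinary targets. They work for mepM and ctpA.

For lbcA and any other target ahead of essential genes, add a sacB construct carrying co-oriented aacC1 between roughly 0.5 kb arms. Resolve both designs on LB with 10% sucrose, omitting gentamicin, and have the picker take about 50 colonies per design. Where an in-frame mutant turns up, check downstream expression and keep it.

Have the script send the remaining paired targets to cassette verification, meaning vector-marker loss and colony PCR. Expect lbcA to take that route, and put primers for its replacement and an lbcA-only complementing construct in this order.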